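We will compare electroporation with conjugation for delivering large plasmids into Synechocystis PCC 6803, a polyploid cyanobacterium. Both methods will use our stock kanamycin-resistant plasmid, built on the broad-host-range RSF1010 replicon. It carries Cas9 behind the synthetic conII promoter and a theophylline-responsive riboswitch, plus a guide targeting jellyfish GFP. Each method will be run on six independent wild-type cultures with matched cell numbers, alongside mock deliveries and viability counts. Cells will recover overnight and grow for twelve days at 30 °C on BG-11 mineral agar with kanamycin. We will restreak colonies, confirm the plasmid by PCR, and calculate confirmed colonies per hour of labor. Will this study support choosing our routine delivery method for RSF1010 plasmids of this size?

Cas9 can be toxic to Synechocystis even without a target, and if it killed most recipients, both methods could score near zero. That toxicity depends on dose, though. Here the riboswitch hides the ribosome binding site unless theophylline is present, and none is being added. Such switches typically hold expression to a few percent of the induced level. The GFP guide also has no target in wild-type cells, and a chance match to twenty bases is roughly a few in a million for a genome this size. Any remaining burden would fall on both arms, so I doubt it would change the ranking.

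Polyploidy would matter if resistance had to spread through ten or more chromosome copies, but RSF1010 replicates independently, so no segregation is needed. With a doubling time of twelve hours or so, twelve days allows about twenty-four doublings. Even losing a third of those to recovery leaves tens of thousands of cells, enough for a small visible colony.

Donor carryover could inflate the conjugation count, because surviving E. coli would contain the same PCR template. However, mineral agar gives them almost no carbon, their colonies are not green, and restreaking dilutes them by orders of magnitude. A false positive would also need a green colony that kept growing on kanamycin without the plasmid, and the mock deliveries measure that background.

That leaves precision. If yields vary about twofold between cultures, six per method gives a standard error on the log ratio of about 0.7 times the square root of one third, or 0.4. Differences of roughly threefold should therefore be detectable. Delivery methods can easily differ tenfold, and if these two come closer than the study can resolve, convenience is a reasonable way to choose.

Yes, I am fairly confident that this study will support your choice of a routine method for RSF1010 plasmids of this size in this strain. Go ahead as planned.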